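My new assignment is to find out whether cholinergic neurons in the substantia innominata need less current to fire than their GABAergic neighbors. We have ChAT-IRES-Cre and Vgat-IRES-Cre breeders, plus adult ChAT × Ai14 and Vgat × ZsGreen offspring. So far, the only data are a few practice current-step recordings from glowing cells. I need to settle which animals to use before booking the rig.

These cells glow because Cre removed a stop signal from a reporter gene at some point in their lives. The change is permanent, so developmental expression counts as much as adult expression. A Cre-dependent virus delivered in adulthood reports only what Cre does afterward.

That distinction matters most for my Vgat group. The cross can light up well over half of the cholinergic neurons here, so I could end up partly comparing cholinergic cells with themselves. Adult virus labels very few of them. The ChAT cross can probably stay, since almost all its labeled cells are normally cholinergic, much as with virus. Not every lab finds this, so I need my own histology.

1. I will order serotype 10 hSyn-DIO-mCherry AAV, starting at a few times 10^12 genome copies per ml.
2. After testing atlas coordinates in a pilot, I will put about 30 nl into one side of eight-week-old Vgat-IRES-Cre mice. I will also inject Cre-negative littermates and a few animals for histology.
3. Four weeks later, I will check identity with Vgat in situ hybridization. Label in the Cre-negative mice would mean lowering the titer or replacing the batch.
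4. I will stain the ChAT cross for ChAT and calculate double-labeled cells divided by reporter-positive cells in the substantia innominata. My target is 95% or more, and it also applies if I switch this group to virus. Each mouse gets inspected, and any with obvious off-target expression is dropped.
5. With those checks passed, I will prepare 250 µm coronal slices in cold NMDG solution and patch labeled cells clear of any injection track. Biocytin fills will let me confirm their identity. Patchy coverage is acceptable because I need only a few cells per mouse.
6. Should we add chemogenetics, control cells will also get a viral label so that I sample the same population.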